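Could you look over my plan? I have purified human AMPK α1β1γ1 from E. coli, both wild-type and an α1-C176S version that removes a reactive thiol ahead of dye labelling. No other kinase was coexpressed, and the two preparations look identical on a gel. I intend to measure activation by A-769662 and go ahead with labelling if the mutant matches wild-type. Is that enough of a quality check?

That check could reject good protein. Wild-type autophosphorylates roughly half its β1-Ser108 in bacteria, stabilising the drug pocket. Expect C176S to lack this phosphate and respond poorly despite being functional. Evidence is limited, so blot both for pSer108 and total β1.

Test function with A-769662 plus AMP, which should activate the mutant synergistically. Before comparing drug responses, treat both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Save some untreated mutant, since it provides Ser108-unphosphorylated AMPK without a phosphatase step.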